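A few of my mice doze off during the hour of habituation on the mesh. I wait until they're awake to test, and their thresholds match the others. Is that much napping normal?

Yes, that's entirely normal. Mice sleep in short bouts through much of the light phase, and an hour in a quiet enclosure is plenty of time for a few to nod off. It generally means they've settled in.

Waiting is the right approach, because sleeping or drowsy mice respond less and give falsely high thresholds. Since yours match the others once awake, there's no reason to shorten the habituation or exclude them. Keep testing when the mouse is calm, with its eyes open and all four paws on the mesh, and hold off during grooming, which also raises thresholds.

If the naps slow you down, test the neighbors and come back, or tap lightly on the enclosure and give the mouse a minute or so before applying a filament.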